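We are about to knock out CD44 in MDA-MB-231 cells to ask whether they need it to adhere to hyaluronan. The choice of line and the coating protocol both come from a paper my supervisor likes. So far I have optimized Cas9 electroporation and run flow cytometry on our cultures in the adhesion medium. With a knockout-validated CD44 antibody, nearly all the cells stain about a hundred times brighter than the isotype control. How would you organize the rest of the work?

I would keep this line and order the guides. The time to reconsider a published model is when the paper is your only evidence that the gene is active there, since deleting a silent gene tells you little. You already see abundant surface CD44 on your own cells, in the assay medium, with an antibody of known specificity. That settles whether there is anything to remove.

Choose two independent guides against early exons shared by the CD44 isoforms. Deliver each separately with Cas9, and carry a control guide through identical handling. Allow about a week for editing and protein turnover, then stain again and sort the negative cells as pools. Pass the control cells through the sorter too, and confirm the edits by sequencing.

Once the pools have recovered, compare adhesion to hyaluronan, including blocked, uncoated wells for background and fibronectin wells to reveal any general attachment defect. Conclude that adhesion depends on CD44 if both guides reduce it and a guide-resistant CD44 construct brings it back.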